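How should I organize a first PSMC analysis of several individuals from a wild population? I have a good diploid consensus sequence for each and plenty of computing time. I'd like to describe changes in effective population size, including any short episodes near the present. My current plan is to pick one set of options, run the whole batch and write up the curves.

Run the batch three times, varying only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. A short recent episode can be an artifact of interval grouping. Splitting the first interval can erase such a spike, yet in some genomes it can introduce one, so never omit the first, unsplit pattern. Compare the curves individual by individual. You may feature whichever has the least extreme one-interval peaks, though nobody has shown that this improves accuracy. Report your choices and the alternatives, and keep peaks that appear and vanish out of your interpretation.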